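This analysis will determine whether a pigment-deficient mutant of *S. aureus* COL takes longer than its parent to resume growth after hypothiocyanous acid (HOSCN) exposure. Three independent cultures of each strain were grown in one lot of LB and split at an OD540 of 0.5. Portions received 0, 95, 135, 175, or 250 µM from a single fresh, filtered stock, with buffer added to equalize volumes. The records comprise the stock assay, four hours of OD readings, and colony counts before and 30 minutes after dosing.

The strains will be compared directly at each dose. Such a comparison can mislead when supplemented RPMI is involved, because COL shows little delay there even at 250 µM, despite that medium's low reduced thiol content. Two strains could then look alike because neither was inhibited, or look different because they were grown in different media. Here every culture was in the same LB, where the upper doses should pause the parent for around one to two hours. No additional medium comparison is needed.

1. We will verify the stock concentration from the recorded bleaching of 2-nitro-5-thiobenzoate, taking molarity as ΔA412 × dilution factor / (2 × 14,150) for a 1 cm light path.
2. We will subtract the blank and plot log OD against time for every portion, noting any difference between the untreated strains.
3. We will interpolate the time at which each portion reaches twice its OD immediately after dosing. Its delay will be that time minus the corresponding time for the buffer control from the same culture. Portions that never reach the threshold will be reported as lower bounds.
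4. We will compare slopes after recovery with control slopes over the same OD range, to distinguish a temporary pause from persistently slower growth.
5. We will divide each 30-minute colony count by its pretreatment count. Where counts have fallen, the result will be described as including killing, since regrowth of survivors can resemble a stall.
6. We will report the mutant's mean delay minus the parent's at each dose, with confidence intervals and individual values. The independent culture will be the unit of replication.

Consistently longer delays in the mutant will be read as greater HOSCN sensitivity in LB at this density. The conclusion will not be extended to other media or oxidants, and wide intervals will be reported as inconclusive.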